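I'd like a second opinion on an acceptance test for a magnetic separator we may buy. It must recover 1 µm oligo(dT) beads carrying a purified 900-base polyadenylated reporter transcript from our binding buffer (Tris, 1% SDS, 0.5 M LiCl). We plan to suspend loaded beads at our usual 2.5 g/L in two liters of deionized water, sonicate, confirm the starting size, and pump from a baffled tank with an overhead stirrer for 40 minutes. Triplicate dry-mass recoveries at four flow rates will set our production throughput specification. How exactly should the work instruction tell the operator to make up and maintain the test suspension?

What could distort the recovery? Settling could, but micron beads settle slowly, and a stirred, baffled tank should keep them uniform. An overhead stirrer also avoids a magnetic bar. Starting clumps would be too easy to capture, but the size check covers those.

Are the beads the same in water as in production? I doubt it. The transcript is held by A to T base pairing, which needs salt. Water is a standard eluent for these beads, and sonication adds heat and can break RNA. I expect much of the transcript to come off. Would dry mass reveal that? No. RNA is a tiny part of the weight, so stripped beads would pass as loaded ones.

Does that matter to the magnet? Each bead keeps its magnetic content. But at this concentration, capture depends partly on beads gathering into chains and clusters, which move faster. Salt screening, detergent and a long, charged RNA coat can all change that gathering. Water could therefore give tight triplicates and the wrong throughput. I am confident about the elution risk, but less sure of the size or direction of the throughput error.

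Would buffer create its own false reading? It carries over 30 g/L of dissolved solids, which could be weighed as beads. So the samples need rinsing.

I would write the instruction this way. Prepare production binding buffer with RNase-free water, Tris at production strength and pH, 1% SDS and 0.5 M LiCl. Do any sonication before loading the RNA. Load 5.0 g of beads as in production, then bring them to 2.0 L with that buffer, never plain water. Confirm starting size in the same buffer. Hold at production temperature and stir throughout the 40 minutes, without vortexing or foam. Rinse feed samples and recovered beads identically with water only after collection, then dry and weigh them.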